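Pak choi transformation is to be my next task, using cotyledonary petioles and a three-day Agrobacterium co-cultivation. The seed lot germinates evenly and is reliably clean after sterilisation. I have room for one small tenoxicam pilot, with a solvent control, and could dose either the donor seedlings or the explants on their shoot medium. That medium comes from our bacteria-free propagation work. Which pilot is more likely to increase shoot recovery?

Contamination usually heads the list with a new crop, but this seed cleans up reliably.

My real choice is between conditioning tissue before an insult and treating it afterwards. Dosing at the stage where I measure the outcome is tempting, yet the outcome may have been largely settled by an earlier response.

Here that response would be to Agrobacterium. In Chinese cabbage, tenoxicam during germination gives approximately 40% more shoots after infection, whereas dosing at co-cultivation or shoot induction gives no improvement. It may be that defences have to be damped first. A late pilot could therefore make me dismiss a useful compound. Kinship makes this worth testing in pak choi, but the evidence is slight and the drug fails in some species.

I will treat the seedlings, with 50 µM in the germination medium and none thereafter. Three replicates of 50 explants per arm should reveal a substantial benefit if it carries over. I also cannot assume that our propagation medium suits inoculated tissue, since infection increases Chinese cabbage's NAA requirement. Before scaling up, I will try our current NAA and several higher doses on infected petioles, all with the same cytokinin.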